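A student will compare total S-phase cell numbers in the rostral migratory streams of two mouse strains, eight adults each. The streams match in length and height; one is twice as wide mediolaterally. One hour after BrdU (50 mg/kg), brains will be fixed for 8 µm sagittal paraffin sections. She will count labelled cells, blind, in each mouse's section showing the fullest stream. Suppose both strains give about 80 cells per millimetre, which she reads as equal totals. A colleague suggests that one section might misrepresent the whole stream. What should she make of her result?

A sagittal section shows the stream's length and height but samples only 8 µm of its mediolateral width. Cells per millimetre in that section therefore reflect the density of labelled cells and the stream's height, and say nothing about how many such slices the stream fills. The total depends on both the count per slice and the number of slices.

The colleague's concern matters here because the strains differ in exactly the dimension that one section leaves out. Blinding and eight mice per strain cannot correct this, as the same bias applies to every animal. For illustration, a stream 80 µm wide spans ten sections, while one 160 µm wide spans twenty.

Her matching counts indicate a similar density of S-phase cells in the fullest plane. If that similarity holds across the width, the wider stream contains roughly twice as many in total, so she should not conclude that the totals are equal. To measure them, she should count regularly spaced sections across each whole stream, from a random start, and scale by the sampling interval.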